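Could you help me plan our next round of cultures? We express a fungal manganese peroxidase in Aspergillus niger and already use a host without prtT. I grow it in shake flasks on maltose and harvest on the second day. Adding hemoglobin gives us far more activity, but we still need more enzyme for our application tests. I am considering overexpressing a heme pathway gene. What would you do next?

The usual first move is to add hemin and use serum albumin to rule out a protein effect. However, hemin may leave your titre unchanged, and albumin mimics hemoglobin so poorly that you could wrongly conclude heme is scarce. Even your protease-reduced host may get the full boost from heme-free soy or milk, so hold off on cloning.

1. Autoclave soy protein and skim milk at 50 g/L for 15 minutes. Try them at 5 and 7.5 g/L respectively, plus a lower and a higher dose.
2. Alongside them, grow untreated, filtered-hemoglobin, hemin and hemin-plus-soy cultures. Give every culture 5 g/L casamino acids.
3. Assay daily until day four, since your present harvest may come too early.
4. Subtract blanks, then work out (soy or milk − untreated)/(hemoglobin − untreated) for equal protein doses and culture ages.

If that comes to about one or better, keep the protein and work on proteolysis and secretion, allowing for extra purification effort. Results are not uniform across labs, so test your hemin fresh, and return to the heme pathway only if it improves activity.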